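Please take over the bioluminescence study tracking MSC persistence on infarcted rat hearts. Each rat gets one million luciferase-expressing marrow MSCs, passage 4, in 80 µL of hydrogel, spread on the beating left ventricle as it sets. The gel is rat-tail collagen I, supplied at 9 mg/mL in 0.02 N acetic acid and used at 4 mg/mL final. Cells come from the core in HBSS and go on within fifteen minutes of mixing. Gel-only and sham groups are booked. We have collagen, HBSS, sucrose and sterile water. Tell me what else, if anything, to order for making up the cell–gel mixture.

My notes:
Getting from 9 to 4 mg/mL means about 36 µL of collagen stock in each 80 µL dose, leaving 44 µL for everything else. A million MSCs occupy only a few microlitres, so there is room. What I need to work out is whether cells in HBSS can simply fill that space.

The stock brings roughly 9 mM acetic acid into the final mixture. HBSS contains at most about 4 mM bicarbonate and under 1 mM phosphate, and it would be diluted nearly by half. That cannot absorb the acid, so I would expect a pH around 5 or below. The collagen would set poorly or run off the ventricle, and the cells would spend up to fifteen minutes in acid. Tissue fluid would neutralise it too late, and the lost signal could pass for poor MSC persistence. I need base.

The stock also contributes almost no salt. Sucrose could restore osmolarity, but it supplies neither buffering nor the ionic strength for normal fibril assembly, whereas a little concentrated PBS handles all three. Do I need a crosslinker for a moving surface? Neutral collagen at this concentration should set within minutes on warm tissue, and changing the material would change the study. Nutrients are unnecessary for so short a wait, and luciferin is given at imaging, so neither belongs in the mixture.

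I will order sterile 1 N NaOH and sterile 10× PBS. Per millilitre, that means 444 µL collagen, 49 µL of the PBS and about 9 to 10 µL NaOH, mixed on ice, followed by 12.5 million cells in HBSS to volume. Cells go in only after neutralisation, and the gel-only animals get the same mixture with plain HBSS. I am sure about needing the base, less so about its exact volume, so before the first surgery I will make one cell-free batch and confirm that it reaches about pH 7.4 and sets at 37°C.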